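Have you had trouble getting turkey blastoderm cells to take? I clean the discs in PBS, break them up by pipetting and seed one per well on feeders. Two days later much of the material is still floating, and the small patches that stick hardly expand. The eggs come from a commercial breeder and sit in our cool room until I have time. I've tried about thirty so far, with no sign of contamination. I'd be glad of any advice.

I'd suspect egg storage first. Blastoderm cells die progressively in stored eggs, especially beyond a week, which would fit both the floating material and the poor growth. Ask the breeder for lay dates, hold eggs at about 15 to 18°C and use them within three days of lay.

Next comes sparse seeding or rough handling. Turkey embryos are less developed at lay than chick embryos, and one disc may leave few survivors. Pool three to five per well of a 48-well plate, pipette only to small clumps and move them promptly from PBS into medium. Rinse off as much yolk as possible, since it hinders attachment and can itself look like floating cells. Use day-old feeders on gelatin, leave the plate undisturbed for 48 hours, then change half the medium.

For the quickest answer, compare fresh and stored eggs, seeded singly and pooled, and check viability with trypan blue before plating. Include fresh chicken discs as a control. If those also fail, look at your feeders and medium, including the serum lot and whether you supply LIF and bFGF.

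If only the turkey cells fail, try incubating the eggs for six to eight hours at 37.5°C to bring them nearer chick stage X. Check the discs for fertility too, because infertile ones will give you only debris.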